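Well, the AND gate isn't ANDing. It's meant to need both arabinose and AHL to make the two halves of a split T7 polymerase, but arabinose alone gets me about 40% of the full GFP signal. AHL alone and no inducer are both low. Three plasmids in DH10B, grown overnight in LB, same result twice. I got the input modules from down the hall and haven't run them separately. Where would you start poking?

Start with the AHL module, which is probably leaking its polymerase half. Arabinose alone then supplies the other half, and T7 amplifies even a small leak.

Put GFP directly under each input promoter and measure with and without inducer. Also run the gate without the AHL plasmid. If the arabinose-only signal vanishes, leak is confirmed, so weaken that half's RBS about tenfold or lower its copy number. Ask down the hall whether the module carries luxI or has lots of LuxR, since either raises background. If LuxR is strongly expressed at high copy and deleting it stops the leak, try cutting its translation about a hundredfold, though you may then need more AHL. If the signal persists without the AHL plasmid, sequence the arabinose plasmid for full-length polymerase.

Overnight growth also accumulates leaked GFP and can saturate the full signal. Dilute 1:100, induce at OD 0.2, and read after three to five hours, titrating arabinose down from 0.2%. That alone may give you a usable gate.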